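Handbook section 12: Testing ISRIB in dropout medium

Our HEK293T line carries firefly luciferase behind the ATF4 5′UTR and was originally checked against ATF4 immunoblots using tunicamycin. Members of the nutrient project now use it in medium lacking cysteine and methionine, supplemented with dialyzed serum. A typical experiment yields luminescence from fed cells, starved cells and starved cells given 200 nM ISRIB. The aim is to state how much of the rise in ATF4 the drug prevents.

1. Plate cells for an ATF4 immunoblot alongside the luciferase wells. This matters more than any other step. In this medium, ISRIB can eliminate reporter induction while removing only part of the induced protein, even though the two assays agree under tunicamycin.

2. Prepare replicates of complete medium, dropout medium and complete medium with tunicamycin, each with and without ISRIB. The tunicamycin pair shows what a full block looks like that day.

3. Lyse cells for both assays at the same time. Otherwise, a change over time could be mistaken for a difference between readouts.

4. Write down the reporter's fold induction before rescaling anything. Starvation usually gives a modest rise, and setting that rise to 100% hides how little range was available.

5. Quantify unsaturated bands, correct for loading, and compute (S − I)/(S − U) for each assay under each stress. S is the stressed signal, I is stressed with ISRIB, and U is unstressed. Flag any value whose denominator approaches the replicate scatter, because the ratio is then unstable.

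6. Enter both values in your report, and use the blot for statements about ATF4 protein. The reporter does not capture transcription of the ATF4 gene or turnover of its product.

7. If a band remains, check the tunicamycin lanes before discarding the drug stock. A block there shows that it is active. Phosphorylated eIF2α should persist, because ISRIB acts downstream of it.

8. If the remainder matters to your project, titrate ISRIB to look for a plateau, and measure ATF4 mRNA and protein decay. Run a luciferase without the upstream open reading frames to see whether starvation limits synthesis generally.

The cause of the mismatch is unknown. The evidence covers one cell line and one dose, and timing may contribute, so measure the gap in your own experiment and apply no fixed correction.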